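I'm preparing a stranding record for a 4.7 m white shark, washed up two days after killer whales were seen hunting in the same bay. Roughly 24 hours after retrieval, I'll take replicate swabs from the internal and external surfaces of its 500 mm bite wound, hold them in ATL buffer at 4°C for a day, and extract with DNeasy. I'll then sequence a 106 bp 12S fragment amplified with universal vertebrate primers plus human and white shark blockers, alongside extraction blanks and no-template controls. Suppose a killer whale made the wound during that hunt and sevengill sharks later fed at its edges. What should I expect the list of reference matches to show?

Expect killer whale and broadnose sevengill shark, probably alongside residual white shark, some human reads and traces of local fish. Both biters leave DNA in torn tissue, and a 106 bp target tolerates a few days of degradation. The earlier killer whale deposit may appear in only some replicates, and this short fragment may match related dolphins almost equally well.

Could the whale DNA simply have come from the bay? Shed DNA disperses and decays quickly, so it should contribute little beside material pressed directly into a wound. Matches from the internal swabs, with clean blanks and a bite of that size, would support recording a killer whale bite with sevengill feeding.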